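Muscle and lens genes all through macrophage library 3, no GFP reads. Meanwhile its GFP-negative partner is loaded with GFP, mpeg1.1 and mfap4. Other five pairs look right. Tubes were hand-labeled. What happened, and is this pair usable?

The positive and negative samples of pair 3 were almost certainly swapped. Muscle and lens transcripts belong in the GFP-negative fraction, while GFP, mpeg1.1 and mfap4 belong in the macrophages. A poor sort or cross-contamination would give you a mixture, whereas you have a reciprocal exchange. The hand-labeled tubes are the likeliest place, although an index or sample sheet mix-up would look identical. The pair is very probably usable once relabeled.

First, run a PCA or sample correlation on all twelve libraries. The supposed negative should sit squarely among the other five macrophage samples, and its partner among the negatives. Then compare normalized counts for GFP, several macrophage markers and a few muscle and crystallin genes. Each library should fall in or near the range of its new group. An intermediate profile would suggest mixing, which relabeling can't fix.

Next, look for independent evidence in the tubes, sort log, RNA yields and the facility's index sheet. If you collected many more negative cells than positive ones, the yields are especially useful. An unexpectedly high yield in the tube marked as macrophages would put the swap before library preparation. If the pairs span genotypes or treatments, also confirm that both libraries belong to replicate 3's condition, using reads over the mutation where possible.

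If those profiles are clean, correct the assignment in your metadata, leave the raw files untouched, and record the change in your notes and methods. You don't need to find the exact moment of the swap, because GFP gives you a direct identity check. Run the paired differential expression analysis with and without pair 3, expecting similar fold changes and a little less power without it.

If either library looks mixed or its origin remains doubtful, drop the pair, since five good pairs are plenty for this comparison. For the next sort, use printed labels and different cap colors for the two fractions.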